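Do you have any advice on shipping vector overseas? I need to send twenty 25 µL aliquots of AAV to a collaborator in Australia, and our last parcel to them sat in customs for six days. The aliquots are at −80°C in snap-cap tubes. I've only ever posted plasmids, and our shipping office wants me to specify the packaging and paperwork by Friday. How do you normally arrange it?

I'd ship on dry ice with a courier that replenishes it during customs holds, such as World Courier. A dry nitrogen shipper rated for at least ten days is the alternative if top-ups aren't guaranteed.

Ask your collaborator today about their biosecurity import permit (conditions are in BICON) and GMO authorization, since approvals can take weeks. For Friday, specify:

- Pack the tubes in a cryobox inside leakproof secondary packaging with absorbent. Secure the snap caps without thawing, and seal the box in a gas-barrier pouch, because CO2 can acidify small aliquots. Use O-ring screw caps next time.
- Use a vented, insulated shipper with about 20 kg of dry ice and a temperature logger.
- Declare the dry ice as UN1845, Class 9, with its net weight. AAV vectors often travel as UN3245, but have your biosafety officer confirm this and a trained shipper pack it.
- Include the permit, customs invoice, packing list and a signed declaration describing the replication-deficient vector, transgene, producer cells and any animal-derived ingredients. Match the permit's wording, and complete any transfer agreement.

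Have the courier's broker check everything beforehand, and dispatch on a Monday. If the vector is hard to replace, send ten aliquots first. On arrival, the tubes should spend a few days unbagged at −80°C before thawing, so any CO2 dissipates.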